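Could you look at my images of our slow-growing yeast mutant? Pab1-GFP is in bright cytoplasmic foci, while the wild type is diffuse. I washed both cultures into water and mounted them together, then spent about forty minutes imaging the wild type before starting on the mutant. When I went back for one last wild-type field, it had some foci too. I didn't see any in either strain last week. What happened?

I can't see the images here, but those are most likely stress granules caused by the mounting. Water starves yeast of glucose, which can drive Pab1 into foci within tens of minutes, and oxygen runs low under a coverslip. Your mutant waited forty minutes, and the late wild-type foci fit that explanation.

1. Grow both strains to an OD600 of about 0.5, starting the mutant earlier.
2. Mount each separately in synthetic complete medium with 2% glucose, skipping the wash.
3. Image within five minutes, alternating strain order. For longer sessions, use concanavalin A-coated dishes with plenty of medium.

If freshly mounted mutant cells still have foci, the phenotype may be real. To test whether they just respond sooner, image both strains every ten minutes after transfer to water.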